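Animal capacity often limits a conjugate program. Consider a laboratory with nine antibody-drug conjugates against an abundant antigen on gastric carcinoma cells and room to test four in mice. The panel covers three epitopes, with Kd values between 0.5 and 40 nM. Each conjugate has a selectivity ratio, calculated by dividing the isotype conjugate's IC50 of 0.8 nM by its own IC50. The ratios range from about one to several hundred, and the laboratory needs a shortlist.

The four places should span affinities and epitopes, and should include a moderate binder even if its ratio is one. Eligibility rests on internalization, good conjugate quality, and specific cell binding after conjugation, tested at concentrations far above Kd.

A ratio of one can simply mean that the cells died before the antibody could bind appreciably. Ignoring avidity, occupancy at the isotype IC50 is IC50/(IC50 + Kd), which for the weakest candidate is 0.8/40.8, or 2%. Culture also hides two costs of tight binding, namely trapping around blood vessels and faster target-mediated clearance. The lowest-ranked conjugate may consequently control tumors best.

Spend the animals on dose levels and time. Match molar dose and drug loading, include the isotype conjugate, and lower doses about threefold at a time, since a generous dose can make all four look excellent. Watch six to seven weeks for rebound. Sample blood for three weeks or longer, as first-week exposure may be indistinguishable. Prefer the tolerable candidate whose effect lasts at low doses. No optimal Kd has been established, which is why the shortlist needs a range.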